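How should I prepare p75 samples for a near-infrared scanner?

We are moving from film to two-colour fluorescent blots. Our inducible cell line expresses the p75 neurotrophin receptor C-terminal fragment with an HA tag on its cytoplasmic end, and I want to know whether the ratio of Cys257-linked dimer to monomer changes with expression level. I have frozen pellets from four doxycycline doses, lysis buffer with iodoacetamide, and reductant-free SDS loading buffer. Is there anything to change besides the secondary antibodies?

Add β-mercaptoethanol to that loading buffer at 1%, about 140 mM, and use it for all four doses. Without reductant, this fragment can smear up the lane and yield very little monomer, probably because it gets caught in aggregates. Your scanner would measure the depleted band accurately and still give you an inflated ratio. You cannot count on iodoacetamide to prevent this.

The Cys257 bond lies in the transmembrane segment and tolerates enough β-mercaptoethanol to clear the smear. Ordinary 5% buffer risks breaking it, as does swapping in DTT, which can reduce purified dimers at just 20 mM. Give every tube the same heating and the same time in buffer.

The 1% figure is one lab's working value, with no reported titration, so first scan a single lysate at 0%, 1% and 5%, separated by blank lanes. You want a clean monomer around 25–30 kDa with the dimer still visible around 50 kDa. Go lower if you lose the dimer, or slightly higher if the smear stays. Compare ratios only between matched preparations.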